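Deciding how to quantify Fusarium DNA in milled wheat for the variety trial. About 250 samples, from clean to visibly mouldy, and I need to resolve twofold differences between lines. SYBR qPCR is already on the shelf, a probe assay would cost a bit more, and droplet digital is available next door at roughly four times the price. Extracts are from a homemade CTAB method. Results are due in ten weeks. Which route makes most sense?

I'd use probe qPCR. Twofold is one cycle, which a good assay resolves comfortably, and a probe keeps primer dimers and stray wheat products from inflating your cleanest samples. The extra cost is small beside the work of 250 extractions.

Choose a published assay for your question, either species-specific for F. graminearum or F. culmorum, or Tri5 for trichothecene producers together. Run a wheat reference assay too and report Fusarium relative to wheat DNA, which corrects for extraction yield. Start with 20 µl reactions, 400 nM primers, 200 nM probe and about 50 ng DNA, unless the published method differs. Make five or six tenfold standards of Fusarium DNA in clean wheat DNA, and aim for 90 to 110% efficiency. In triplicate, both assays come to roughly 20 96-well plates. Put standards, blanks and a common calibrator on each, and randomise lines across plates and extraction batches.

Your main risks come before the PCR. Infection is patchy, so mill a generous sample, mix thoroughly and extract from a gram or more if you can. CTAB extracts can also carry polysaccharides and other inhibitors, so test a dozen, from clean to mouldy, neat and diluted fivefold. The shift should be about 2.3 cycles. If it's clearly smaller, dilute everything or add a column cleanup. Extract those twelve twice as well, to see whether subsampling noise is comfortably below twofold. Your power to separate lines will depend mostly on replicate field plots.

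SYBR is a reasonable choice if money is tight and the cleanest samples give a single correct melt peak. Droplet digital earns its price if inhibition persists or key lines sit near the quantification limit, but mouldy samples can saturate it, so I'd reserve it for a difficult subset.

Order the probes now, and allow two weeks for the pilot, three for extractions and two for plates. That leaves three for repeats and analysis.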